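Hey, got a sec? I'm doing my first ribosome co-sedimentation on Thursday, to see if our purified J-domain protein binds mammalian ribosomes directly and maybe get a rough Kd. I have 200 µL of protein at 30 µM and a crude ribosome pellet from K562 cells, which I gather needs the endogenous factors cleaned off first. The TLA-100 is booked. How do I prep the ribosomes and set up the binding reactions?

Salt-wash the ribosomes, then titrate them against fixed protein.

- Resuspend in 20 mM HEPES pH 7.5, 500 mM KOAc, 5 mM Mg(OAc)2 and 1 mM DTT. Release nascent chains with 1 mM puromycin (30 minutes on ice, 15 at 37°C).
- Clarify, then pellet through high-salt 0.5 M sucrose (100,000 rpm, one hour, 4°C). Resuspend in buffer with 100 mM KOAc. An A260 of 1 is about 20 nM.
- Check on a sucrose gradient that 80S has re-formed. This treatment splits ribosomes, and exposed subunit interfaces may create artificial chaperone binding sites. If free 60S dominates, repeat with less salt.
- Mix 0.1 µM pre-spun protein with 0 to 2 µM ribosomes in 50 µL for 20 minutes at 25°C.
- Pellet through 100 µL low-salt cushions and blot equivalent supernatant and pellet fractions.

Subtract the ribosome-free background and fit a quadratic binding curve. The Kd is apparent because complexes dissociate during spinning, so omit the cushion if binding looks weak.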